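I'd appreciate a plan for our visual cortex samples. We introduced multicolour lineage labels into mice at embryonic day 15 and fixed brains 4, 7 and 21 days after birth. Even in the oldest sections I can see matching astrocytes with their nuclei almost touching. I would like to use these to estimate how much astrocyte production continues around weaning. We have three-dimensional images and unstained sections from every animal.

Stain your remaining sections for Ki67 and report 100 × positive labelled astrocytes / labelled astrocytes scored, per mouse. Expect very little cycling at weaning.

Counting close pairs would greatly inflate your estimate. Sisters disperse less as cortex matures, and many seem to remain together, leaving around 20% of labelled astrocytes paired at each of your ages. That figure is provisional, so check it by scoring sisters within about 6 µm in three dimensions. Plot this beside Ki67, and describe it only as spatial arrangement.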